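Dear colleague,

A null mutant is meant to show what happens without a gene. One long-trusted fly mutant of Draper, a receptor that helps clear unwanted nerve branches, still makes some protein. That probably sustains the clearing, and invites a needless search for a second receptor.

Cell biologists likewise treat the damage regulator p53 as absent from mouse fibroblasts carrying the viral protein large T. Yet prolonged, severe DNA damage can induce its target genes, probably because the inhibition is partial.

Each mistakes less for none, which brings me to your plan.

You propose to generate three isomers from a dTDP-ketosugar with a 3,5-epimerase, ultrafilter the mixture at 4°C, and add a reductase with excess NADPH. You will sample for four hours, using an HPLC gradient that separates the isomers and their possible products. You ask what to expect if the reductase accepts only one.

Your filtrate is the presumed null, and sustained consumption, like sustained damage, would bring out whatever activity remains. If none does, one substrate peak should fall. But epimerase can survive ultrafiltration, and then all three may fall as they replenish the accepted isomer. You would mistake a specific reductase for a promiscuous one.

Expect just one product either way, and identify it, sampling early. Before assigning substrates, incubate filtrate with fresh starting ketosugar for four hours without reductase. If it epimerises, use another removal method and retest. Let the products from that verified mixture, matched to NADPH consumption, determine which isomers you call substrates.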